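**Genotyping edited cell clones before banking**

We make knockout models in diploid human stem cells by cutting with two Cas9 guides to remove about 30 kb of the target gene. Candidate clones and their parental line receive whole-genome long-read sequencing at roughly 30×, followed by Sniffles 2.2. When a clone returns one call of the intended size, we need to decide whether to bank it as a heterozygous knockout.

1. Label the clone undetermined. Its other allele may carry a larger deletion that Sniffles omitted. Above 50 kb, uneven coverage can lift a heterozygous loss past the default central-to-flanking depth cutoff of about 0.66.
2. Always graph coverage for several megabases around the target, because this exposes changes the caller drops. Pick bins that give a stable trace in unedited regions. Ratios to baseline of 0, 0.5, 1.5 and 2 suggest zero, one, three and four copies.
3. Call again using `--long-del-coverage 1.5 --long-dup-coverage 1.1`, which can reinstate the deletion. These loose settings have had little validation, so try them on known positives and confirm additions by depth and junction reads.
4. Follow up raised plateaus even without calls, since large gains can defeat both tuning and realignment.
5. Phase additional variants with reads or optical mapping to learn whether an intact allele remains.
6. Compare clone and parental optical maps, because depth cannot show balanced rearrangements.
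7. Bank as heterozygous only when the remaining exons have normal dosage and relaxed and small-variant calling show no credible second hit.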